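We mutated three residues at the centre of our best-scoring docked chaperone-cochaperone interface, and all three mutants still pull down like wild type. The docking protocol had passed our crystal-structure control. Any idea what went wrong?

Most likely the docked pose is wrong. Redocking crystal partners is much easier than docking unbound structures, and chaperones often change conformation or bind through flexible tails.

- If the pose is wrong, compare other clusters with AlphaFold-Multimer predictions and conservation, using the correct nucleotide state and including the tails.
- The pull-down may hide weaker binding. Titrate the prey down, or measure affinity by BLI or ITC.
- The substitutions may be too mild. Try charge reversals or a triple mutant, checking that they fold.
- A second contact or, in lysate, a bridging protein may maintain binding. Test purified, isolated domains.

Start by titrating the triple mutant against wild type, with a known nonbinder and a beads-only control. If affinity is unchanged, map the interface by HDX-MS or crosslinking and redock with those restraints. Before reusing the protocol, recheck a fairly rigid control complex with replica-exchange docking, since random starts can miss wrong poses that outscore the relaxed native.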